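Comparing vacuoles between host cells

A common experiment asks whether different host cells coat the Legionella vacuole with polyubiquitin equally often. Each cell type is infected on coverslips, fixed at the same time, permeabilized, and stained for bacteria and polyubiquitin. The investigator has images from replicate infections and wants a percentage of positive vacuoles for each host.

The usual approach is to count bright rings, but the antibody also stains cytosolic polyubiquitin, which can hide them. Even so, start with intact cells: roughly 55–80% of wild-type vacuoles usually score positive in mouse bone marrow-derived macrophages and U937 cells. Laboratories disagree about masking in U937, and it is unconfirmed in Drosophila Kc167, so check each host with wild-type bacteria and a translocation-defective dotA negative control. If they separate clearly, count. If bright cytosol obscures the wild-type signal, stain vacuoles isolated from a postnuclear supernatant, treating all hosts alike.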